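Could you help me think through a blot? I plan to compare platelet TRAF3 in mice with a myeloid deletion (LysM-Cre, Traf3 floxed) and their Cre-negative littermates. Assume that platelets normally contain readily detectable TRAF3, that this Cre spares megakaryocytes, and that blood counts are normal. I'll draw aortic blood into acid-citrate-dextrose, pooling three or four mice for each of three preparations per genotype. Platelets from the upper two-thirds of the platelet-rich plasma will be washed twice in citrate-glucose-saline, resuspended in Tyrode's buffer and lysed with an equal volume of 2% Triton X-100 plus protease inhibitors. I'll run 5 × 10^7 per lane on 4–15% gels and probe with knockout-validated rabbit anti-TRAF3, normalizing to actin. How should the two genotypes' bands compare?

Platelets inherit most of their protein from megakaryocytes, so their TRAF3 content depends on whether the gene is intact in those cells. LysM-Cre deletes mainly in neutrophils, monocytes and macrophages. With megakaryocytes spared, both genotypes should load their platelets with TRAF3 normally.

Could leukocytes carried over in the plasma be supplying the band? Taking only the upper two-thirds keeps you well clear of the buffy coat. At a rough estimate of one leukocyte per 10,000 platelets, each with 50 to 100 times a platelet's protein, they would contribute about 1% of the lysate or less. That could matter if platelets had almost no TRAF3, but yours contain readily detectable amounts. Most mouse blood leukocytes are also lymphocytes, which retain the gene in both groups.

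You should therefore see a band at about 62–65 kDa of essentially equal intensity in both genotypes. The knockout-to-control ratio after actin normalization should be close to 1, with ordinary blotting scatter among your three preparations.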